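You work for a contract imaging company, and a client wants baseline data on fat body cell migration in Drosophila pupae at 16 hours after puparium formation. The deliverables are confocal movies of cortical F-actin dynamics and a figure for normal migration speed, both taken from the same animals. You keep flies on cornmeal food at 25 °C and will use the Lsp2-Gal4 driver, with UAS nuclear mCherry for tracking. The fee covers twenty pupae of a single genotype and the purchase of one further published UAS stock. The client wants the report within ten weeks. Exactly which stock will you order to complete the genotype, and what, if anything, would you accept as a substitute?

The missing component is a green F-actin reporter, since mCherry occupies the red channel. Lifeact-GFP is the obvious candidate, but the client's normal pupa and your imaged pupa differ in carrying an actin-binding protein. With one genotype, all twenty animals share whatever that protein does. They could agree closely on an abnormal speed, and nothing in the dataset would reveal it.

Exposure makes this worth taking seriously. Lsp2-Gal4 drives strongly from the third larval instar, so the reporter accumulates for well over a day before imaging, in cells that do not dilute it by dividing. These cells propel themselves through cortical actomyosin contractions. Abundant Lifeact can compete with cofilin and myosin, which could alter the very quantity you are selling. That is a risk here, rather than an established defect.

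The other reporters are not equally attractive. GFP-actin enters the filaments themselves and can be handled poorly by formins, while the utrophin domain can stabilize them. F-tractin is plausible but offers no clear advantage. When GMA, the GFP-tagged tail of moesin, lights up the cortex, it too is sitting on the filaments that myosin must pull and the cell must recycle. Is there any reason its presence should cost less than Lifeact's? Nothing in your set-up supplies one. Each would accumulate under the same driver, and a list of possible interactions says little about their effect on a moving cell.

Here the choice rests on limited experimental evidence, with a result that mechanism would not have predicted. In pupal fat body with Lsp2-Gal4, the feared Lifeact effect tends not to appear, and speed stays close to normal. Utrophin-GFP slows the cells. GMA-GFP changes their speed as well, without obvious actin abnormalities, and the cause is unknown. Only a comparison with pupae carrying nuclear mCherry alone would expose such a shift, and your fee does not include it.

Order UAS-Lifeact-GFP. Decline GMA-GFP and Utrophin-GFP as substitutes, because either risks giving the client an abnormal speed with no control to reveal it. Since a slight Lifeact effect is not excluded, state the full genotype beside the figure.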